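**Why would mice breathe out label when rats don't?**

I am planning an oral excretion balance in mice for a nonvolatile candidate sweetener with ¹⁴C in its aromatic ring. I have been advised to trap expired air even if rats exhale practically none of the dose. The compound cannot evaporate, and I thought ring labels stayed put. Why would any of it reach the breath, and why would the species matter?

**Best answer:** Nonvolatile compounds can yield volatile metabolites, and species metabolize them differently. Given ring-labelled dithiobisbenzanilide orally or intravenously, B6C3F1/N mice exhale a few percent as CO₂, while rats exhale almost none. One possible reason is that mice open and oxidize the ring more readily.

Treat your sweetener's exhalation as unknown until measured, because anything uncollected lowers both recovery and summed absorption. House the mice singly in glass metabolism chambers, draw the air through two isopropanol traps and then two 1 N NaOH traps on wet ice, and add their scintillation counts to your balance.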